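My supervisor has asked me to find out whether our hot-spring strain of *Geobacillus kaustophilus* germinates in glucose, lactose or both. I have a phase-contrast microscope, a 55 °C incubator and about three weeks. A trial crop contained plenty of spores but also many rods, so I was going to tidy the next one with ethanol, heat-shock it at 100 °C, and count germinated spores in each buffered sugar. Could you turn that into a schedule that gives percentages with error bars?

Make one change above all: use ethanol or heat as your activation, and keep the combination only as a control. Either works alone in *Geobacillus*, but heating ethanol-cleaned spores can push sugar germination to 5% or below, even after rinsing. Your draft could make a responsive strain look negative for both sugars.

1. On day zero, start three independent sporulation cultures at a verified 55 °C. A five-degree shift can abolish the response.

2. On day four, harvest and wash with water. Spores collected on day one or two may not respond, and waiting until day seven risks a false negative for lactose.

3. Divide each harvest among four tubes. Tube A receives nothing further. Tube B receives 50% ethanol for one hour at 25 °C and four water washes. Tube C receives 100 °C for 30 minutes and then goes on ice. Tube D receives B's treatment followed by C's.

4. From every tube, set up buffer alone, 100 mM glucose and a matching lactose sample, all at 55 °C.

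5. At zero and four hours, score 100–150 spores per sample. Calculate p as the number of dark plus grey spores divided by the total, n. Its standard error is √[p(1−p)/n]. Show the three crops separately so that batch variation is visible, and mark values under about 5% as below quantification.

6. Answer your supervisor's question from B and C. Expect A to stay dormant for lack of activation and D to fail because of the double treatment. If B responds, it is a convenient routine choice because it includes your cleanup.

7. Wherever germination fails, check for colonies on rich agar before inferring that the spores were killed.

8. Spend the remaining time on kinetics, using a treatment that responded.

These expectations come from very few strains, so let your own four tubes decide. Gentler heating, heating before ethanol and longer incubations would each need their own check.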